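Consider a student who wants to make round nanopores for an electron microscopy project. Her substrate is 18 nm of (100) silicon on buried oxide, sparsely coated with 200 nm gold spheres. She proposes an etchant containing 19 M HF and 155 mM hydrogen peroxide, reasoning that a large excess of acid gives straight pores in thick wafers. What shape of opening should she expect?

She will get slits, less than 10 nm across and as much as several micrometers long, because the spheres move sideways at this peroxide level despite the excess acid. Films of 12–18 nm need about one-eighth as much peroxide for round pores, and even then some tracks persist. If, as seems likely, the leaner bath lets gold fall away at the oxide, it works by ending the journey early. She should keep 19 M HF and use 20 mM peroxide, freshly combining water, 49% HF and 30% H2O2 at 160:320:1 by volume with full HF precautions.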